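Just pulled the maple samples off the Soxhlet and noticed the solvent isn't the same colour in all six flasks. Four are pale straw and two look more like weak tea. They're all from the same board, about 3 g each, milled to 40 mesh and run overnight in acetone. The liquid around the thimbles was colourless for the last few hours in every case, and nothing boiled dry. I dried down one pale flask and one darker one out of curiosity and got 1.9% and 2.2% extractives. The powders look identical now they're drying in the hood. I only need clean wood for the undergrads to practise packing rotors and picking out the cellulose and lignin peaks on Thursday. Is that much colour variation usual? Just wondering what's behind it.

Yes, that's quite usual, and your wood is fine for Thursday. Both 1.9% and 2.2% are reasonable for maple, and the gap is only about 9 mg on a 3 g sample. Several hours of colourless solvent around the thimbles is a good sign that the extraction was finished.

The colour probably comes from one or more of these, likeliest first.

1. The board varies from place to place. A little heartwood, a mineral streak or wood near a knot carries extra coloured phenolics, and a trace can tint a flask while weighing almost nothing.

2. Some flasks ran hotter. Extract darkens as it sits boiling overnight, especially if a ring dries onto the glass above the liquid.

3. The solvent volumes differed. The same extract looks darker in less acetone, so if you're curious, top up the remaining flasks to the same level and compare them against white paper.

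There's no need to extract again. Leave the powders spread out overnight, or give them a few hours at 40 °C under vacuum, then mix all six so everyone gets the same material. The students should easily find cellulose C1 near 105 ppm and the C4 pair at 89 and 84, with lignin methoxyl at 56 and the weaker aromatics between about 110 and 155.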